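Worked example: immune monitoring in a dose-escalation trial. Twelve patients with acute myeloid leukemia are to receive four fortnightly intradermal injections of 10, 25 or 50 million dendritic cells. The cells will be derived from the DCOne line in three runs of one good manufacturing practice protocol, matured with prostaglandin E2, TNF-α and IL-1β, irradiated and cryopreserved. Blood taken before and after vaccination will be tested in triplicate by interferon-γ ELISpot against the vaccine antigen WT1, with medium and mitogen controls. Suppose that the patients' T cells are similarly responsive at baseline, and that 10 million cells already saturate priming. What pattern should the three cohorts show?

I start with what makes a spot: a cell secreting interferon-γ during the assay. DCOne is allogeneic, so I expect it to provoke responses to foreign HLA, and I wonder whether those could pass for WT1 immunity. They could if the vaccine cells were the assay stimulus, but here the stimulus is WT1, so the donor's HLA is absent from the wells. Lingering activation of T cells or NK cells would also appear in the medium wells and be subtracted. Circulating blasts or poorly functioning T cells could hide a response, but a loss large enough to distort a whole cohort should show in the cell counts or mitogen wells.

Next I consider whether the three manufacturing runs could differ in potency, which would matter if each supplied a different cohort. They share one cell line, one protocol and one maturation cocktail, so I expect modest variation. If 10 million cells already saturate priming, the higher doses have at least a 2.5-fold and fivefold margin. A weak run would have to pull a dose below the plateau, most plausibly the lowest dose, and nothing here suggests such a failure.

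Finally, I ask what I would see if the vaccine primed nothing. The cohorts would again look alike, but each patient's background-subtracted WT1 count would stay near baseline. The paired samples distinguish that from saturation, so the evidence for priming is the rise within patients.

On these suppositions, I expect WT1-specific spots to rise after vaccination by a similar amount in all three cohorts, with no systematic increase from 10 to 25 to 50 million cells. With about four patients per cohort, the means will scatter, but the underlying pattern should be a plateau.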